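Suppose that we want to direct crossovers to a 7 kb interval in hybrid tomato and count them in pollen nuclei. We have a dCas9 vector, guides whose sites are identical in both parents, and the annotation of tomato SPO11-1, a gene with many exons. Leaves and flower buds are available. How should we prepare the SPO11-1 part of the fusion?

Guide mismatch between the parents is a natural worry, but the identical sites dispose of it.

The real choice arises whenever a gene is interrupted: we can copy either the locus or its message. The message is shorter, but discards any regulation or alternative products that the introns provide.

Bud cDNA might therefore give a flawless clone with no activity, making the interval seem unresponsive. In rice, a cDNA fusion can fail to complement a null that the genomic fusion complements. The reason is uncertain and other laboratories' findings are mixed, so tomato needs its own test.

We amplify the gene from leaf DNA, keeping every intron, and introduce the fusion into a line segregating for a spo11-1 null. If it works, homozygous mutants with intact fusion protein should regain fertility, unlike dCas9-only controls. Only then do we count crossovers, running mixed parental pollen alongside and subtracting its false recombinants, which may be as frequent as real ones.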